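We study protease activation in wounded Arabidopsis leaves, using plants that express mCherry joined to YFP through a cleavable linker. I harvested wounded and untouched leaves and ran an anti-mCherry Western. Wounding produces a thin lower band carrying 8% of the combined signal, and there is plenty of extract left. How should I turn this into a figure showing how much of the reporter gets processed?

Each band is the end result of transfer, retention on the membrane and antibody binding, and a fragment need not fare as well as its parent. Free mCherry can be detected so poorly that the band ratio understates cleavage fivefold or more. Your thin band could represent a large share of the reporter.

First, blot the remaining extract with anti-GFP to see the YFP half. For each antibody, calculate P/(P + U), where P is product signal and U is intact reporter signal. A mismatch reveals bias, but a match is not conclusive, since your similarly sized fragments could both be lost.

Next, if you can digest an aliquot completely, run it beside an equal amount of uncut reporter. Set k = P(digested)/U(uncut) and plot f = P/(P + kU). Confirm this with FRET loss in the extracts, scaled between uncut and fully cut controls.

The bias has been examined in few settings, so let your own k decide whether leaf extracts need correction. Without these checks, label the axis "share of mCherry signal" and note that processing may be far greater.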